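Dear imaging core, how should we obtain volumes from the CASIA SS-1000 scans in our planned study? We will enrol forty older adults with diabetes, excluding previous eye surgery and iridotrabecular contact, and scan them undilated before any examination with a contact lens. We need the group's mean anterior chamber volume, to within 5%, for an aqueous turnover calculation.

Pressure on the cornea could distort the chamber, but you are scanning before anything touches the eye.

Your request does rely on software finding faint tissue edges, which can bias a volume consistently. That matters when the misplaced portion is a sizeable share of the structure measured. The iris loses about 7-10% this way, probably because pigment hides its root and its margin blends into the lens.

However, you need only the chamber. With this instrument and this kind of participant, its automatic volume is about 1% too high, comfortably within your tolerance. Take the standard scans, export the automatic chamber volumes and average them. You can use that mean directly, without retracing or adjustment.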